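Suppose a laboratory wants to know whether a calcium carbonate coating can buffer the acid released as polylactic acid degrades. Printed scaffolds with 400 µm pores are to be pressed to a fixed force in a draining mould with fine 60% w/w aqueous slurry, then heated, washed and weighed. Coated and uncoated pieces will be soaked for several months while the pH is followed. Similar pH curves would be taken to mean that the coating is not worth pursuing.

That conclusion is only fair if the scaffolds were well coated to begin with, and a fixed force does not ensure it. Practical experience shows that pressing at 1–5 mm/min reaches the force but deposits little ceramic. Months of soaking could then show no benefit merely because there was too little carbonate to neutralise the acid.

Loading increases with pressing speed until about 100 mm/min, after which it stays level. The scaffolds should therefore be pressed at 100–200 mm/min in one movement to a force below yield, with both yield and overshoot checked on spares. They are then heated in their packed powder at 155 °C for 45 minutes, cooled, sonicated in water for 30 minutes and dried.

Before soaking, calculate the coating fraction as (final mass − initial mass) / final mass, which should be roughly 6–8%. Section one scaffold to confirm that particles have reached the interior, and report the fraction alongside each pH curve. Commit only quickly pressed scaffolds of known loading to the coated arm of the degradation experiment.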